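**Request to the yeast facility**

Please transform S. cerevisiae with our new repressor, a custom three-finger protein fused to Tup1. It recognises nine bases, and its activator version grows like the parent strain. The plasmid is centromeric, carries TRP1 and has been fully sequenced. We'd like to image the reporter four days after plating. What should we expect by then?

**Reply**

A cloning error is the first thing most people would fear, but your sequencing excludes that.

The open issue is that a brief recognition sequence is now coupled to silencing. Every accidental copy becomes a place where a needed gene might be shut down, a hazard that an activator never tests. Your finger protein could have around 90 exact genomic matches, so there may be no colonies to image.

We can't be certain, because the evidence is thin and concerns Zif268. That three-finger domain is tolerated in activators, yet with Tup1 or the Sin3 C-terminus it can block colony formation even at moderate expression, probably by off-target repression. Yours binds elsewhere and may escape. Please also supply TetR–Tup1, which allows normal growth, under the HAC1 promoter with an SV40 nuclear localisation linker and a reporter bearing four tet operators. We'll plate both beside empty vector. Book imaging once colonies appear, and use TetR if yours lags.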